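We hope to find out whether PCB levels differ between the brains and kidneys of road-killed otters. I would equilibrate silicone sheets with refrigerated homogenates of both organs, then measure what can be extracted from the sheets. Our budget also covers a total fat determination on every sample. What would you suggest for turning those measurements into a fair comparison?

Dividing amount by sheet mass overstates polymer concentrations, because absorbed lipid brings PCBs along. Fat content is a shaky basis for adjustment: in cold marine mammal homogenates, sheets gain about half as much in brain as in the leaner kidney. I suspect otters will also show differences.

Weigh each dry sheet before exposure and after cleaning and drying. Check with triplicates and blanks that gains exceed noise and match extractable lipid. Then, as a first stab, divide each concentration by (1 + Kf), using the lipid/silicone partition coefficient K and that sheet's fractional gain f.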